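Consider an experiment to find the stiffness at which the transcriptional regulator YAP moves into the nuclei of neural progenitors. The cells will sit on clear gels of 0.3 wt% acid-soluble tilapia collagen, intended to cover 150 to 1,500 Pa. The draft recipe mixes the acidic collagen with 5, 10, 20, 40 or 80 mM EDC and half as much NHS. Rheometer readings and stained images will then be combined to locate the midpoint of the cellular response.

The NHS:EDC ratio of 0.5 is the detail to correct. At that ratio stiffness does not track dose linearly, and the two lowest doses are unlikely to give stable gels, leaving gaps where the midpoint might lie. Fix the molar ratio at 0.1 and use 22, 37, 53, 77 and 100 mM EDC, without neutralizing buffer. Stiffness then rises steadily across the intended range and plateaus beyond it. Because this recipe rests on one collagen source, measure your own gels, and fit YAP localization against their measured moduli.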